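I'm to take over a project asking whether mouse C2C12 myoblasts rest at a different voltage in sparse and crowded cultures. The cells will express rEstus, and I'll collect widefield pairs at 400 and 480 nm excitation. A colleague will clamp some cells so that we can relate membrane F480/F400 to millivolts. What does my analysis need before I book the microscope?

The usual approach is to outline whole cells at 480 nm and copy the outlines across, but that accepts whatever lies inside them at 400 nm unseen. With rEstus, cells can contain spots that shine mainly at 400 nm. Counting those lowers F480/F400 and makes the voltage look too positive on a membrane calibration. Whether myoblasts have them is an open question, so I should look.

I'll image expressing and untransfected myoblasts with identical settings at both densities. For each expressing cell, I'll draw one whole-cell region and one along well-labeled rim that is free of spots in both channels. Each region gives R = (F480 − background480)/(F400 − background400), with the same pixels above and below the line.

If the two ratios match, either region will do. If whole cells come out lower, I'll turn first to the rim, for the clamped cells too. Spots found only in expressing cells get masked, while equally bright ones in untransfected cells mean subtracting autofluorescence as well. I'll plate the untransfected dishes for the first session.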